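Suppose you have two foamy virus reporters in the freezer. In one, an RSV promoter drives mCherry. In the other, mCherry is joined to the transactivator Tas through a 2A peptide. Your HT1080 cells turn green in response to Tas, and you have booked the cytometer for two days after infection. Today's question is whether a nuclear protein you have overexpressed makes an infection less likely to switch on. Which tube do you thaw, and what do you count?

Thaw the RSV version, because you need to see the infections that fail to start. Tas must first be made from a weak internal promoter, and even a permissive cell can carry a silent or defective genome. RSV can light that cell red anyway. You might guess that half your red cells will go green, but bet on a tenth. That number has little testing behind it, so check it with a low-dose pilot.

Now divide the number of double positives you want by the product of the red fraction and the green share. For 300, with 3% red and a tenth of those green, record 100,000 cells. If your protein pushes the share down to a hundredth, record a million, and more if red cells also become scarcer.

Report the red titer alongside that share. With RSV, expect repression of the internal promoter to appear mostly in the share. With the 2A virus, a repressed cell never turns red, so the titer falls while the overlap still looks excellent. Judge that virus by overlap alone and you could dismiss a real inhibitor.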